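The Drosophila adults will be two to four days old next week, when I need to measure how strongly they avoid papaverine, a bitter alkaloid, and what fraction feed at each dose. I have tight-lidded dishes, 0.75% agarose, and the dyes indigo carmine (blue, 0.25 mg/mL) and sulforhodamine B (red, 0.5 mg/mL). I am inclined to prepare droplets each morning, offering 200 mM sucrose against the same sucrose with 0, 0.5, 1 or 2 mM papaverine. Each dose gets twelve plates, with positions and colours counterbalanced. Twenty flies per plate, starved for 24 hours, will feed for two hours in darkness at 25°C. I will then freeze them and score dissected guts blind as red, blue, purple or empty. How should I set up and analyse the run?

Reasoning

Will starved flies accept 200 mM sucrose despite the bitterness? Strong sugar can mask it, but equally sweet clean food is available, so avoidance should still show. Could colour or position bias them? Darkness, counterbalancing and the zero dose cover that, provided each dye behaves the same with and without papaverine.

Does it? Papaverine is a weak base with a pKa near 6.4, so in mildly acidic, unbuffered food much of it is a bulky aromatic cation. Both dyes are sulfonated anions, and such pairs can form poorly soluble salts. Are the amounts comparable? Indigo carmine, at about 466 g/mol, comes to 0.54 mM with two negative charges, enough to pair with roughly 1.1 mM papaverine. Sulforhodamine B, at about 580 g/mol, comes to 0.86 mM with one net charge. Either could therefore remove much of a 0.5 to 2 mM dose if the salt precipitates.

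What would that do to my scores? The bitter droplet would lose both dissolved drug and dissolved colour. Flies might avoid it less, yet those eating it could look empty, and mixed feeders could look like pure sucrose feeders. Both measurements would be distorted. Swapping colours would not cancel this, because the loss always follows papaverine, and the zero dose could not reveal it.

I think precipitation is a real risk, though I cannot be sure without the salts' solubilities. This week I would mix every dose with each dye, in liquid and agarose, wait as long as a full run, and look for crystals or paler spun supernatants against dye-only mixtures. If either appears, I would substitute an uncharged tracer that passes the same check. Then I would run the planned layout, calculating avoidance per plate as clean-only minus papaverine-only flies, divided by all feeders including mixed ones. The feeding fraction is feeders over all flies, and I would model both against dose, colour assignment and day, with plates as replicates.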